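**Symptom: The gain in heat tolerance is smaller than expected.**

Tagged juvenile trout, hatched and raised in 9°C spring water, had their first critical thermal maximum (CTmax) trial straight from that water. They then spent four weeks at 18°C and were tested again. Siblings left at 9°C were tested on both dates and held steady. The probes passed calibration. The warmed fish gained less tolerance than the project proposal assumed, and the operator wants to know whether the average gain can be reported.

**What to rule out.** A gain can look falsely small when the cold measurement follows warm acclimation and testing. That history may keep CTmax elevated by around a degree after a month in cold water, which shrinks the warm-minus-cold difference. The evidence is from a single species, but it justifies reading the temperature records before trusting a cold baseline.

**Diagnosis.** These trout had lived at 9°C since hatching and had never been heated before their baseline trial. There was no warm history to inflate that reading. The steady siblings also give no sign that age or repeat testing moved the endpoint.

**Action.** Proceed with the usual paired analysis. Subtract each fish's first CTmax from its second, and report the mean difference with a confidence interval, accounting for tanks where they are replicated. There is no need for a longer cold period, an order term or any correction to the baseline. Present the result as this stock's response to four weeks at 18°C, even though it falls below the proposal's expectation.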